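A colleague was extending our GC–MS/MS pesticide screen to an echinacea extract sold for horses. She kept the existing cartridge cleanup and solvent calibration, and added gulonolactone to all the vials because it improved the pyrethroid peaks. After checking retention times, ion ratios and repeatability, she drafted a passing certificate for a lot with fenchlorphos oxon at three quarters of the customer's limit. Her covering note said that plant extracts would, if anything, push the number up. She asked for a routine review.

The certificate should wait, because the assumption in the covering note is unsafe. Matrix often raises organophosphate responses by shielding active sites, but fenchlorphos oxon and paraoxon-methyl can show only about half of what is present in a herbal extract. This lot could be at one and a half times the limit, and none of her checks would reveal it.

Better pyrethroid peaks are no reassurance either. The same gulonolactone that helps those compounds may combine with matrix to suppress these two, so adding it to the standards does not guarantee equal responses. The evidence is slim and the mechanism unsettled, which is why she needs measurements in echinacea.

She should first confirm that the cleanup works in this material. C18 followed by aminopropyl with ethyl acetate elution is a reasonable choice, whereas PSA can lose much of these oxons and bare silica can hold back polar metabolites.

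Next she needs three equivalent sets at levels below and above the limit: standards in solvent, extract fortified after cleanup, and sample fortified before extraction. Each should be run in triplicate, both with and without gulonolactone. After subtraction of unfortified responses, these give A, B and C respectively. Then B/A − 1 measures the matrix effect, C/B the preparation recovery, and C/A the apparent recovery, R. A shortfall in C/B means reworking the preparation, while a shortfall in B/A means changing the protectant or calibration.

The final conditions must deliver R between 70% and 120%, with RSD no higher than 20%. Because she added a protectant, every analyte needs revalidating, including the pyrethroids, which can read high. For any that fail, she can try protectant-free injection, matrix-matched standards or standard addition, confirming success with an independent spike at the limit.

The lot stays on hold until it is requantified. Dividing by R, or provisionally doubling these two oxons while R is unknown, gives an estimate that does not belong on a certificate. Doubling should never extend to other oxons or already compensated results.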